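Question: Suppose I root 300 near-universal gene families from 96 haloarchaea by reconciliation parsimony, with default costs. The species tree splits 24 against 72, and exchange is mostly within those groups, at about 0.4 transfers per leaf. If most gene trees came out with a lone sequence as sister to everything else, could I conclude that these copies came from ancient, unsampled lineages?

Best answer: You would be interpreting the lopsidedness of a history whose origin was picked by an event score. When events are very numerous, the scoring can create that shape by itself, for reasons that remain uncertain.

Heavy transfer moves reconciliation roots toward the tips, so at 0.4 per leaf you should expect lone basal sequences without any ancient donors. They wouldn't support your conclusion.

Raising loss/duplication/transfer costs from 1/2/3 to 1/2/5 improves rooting, even with frequent transfer, but would help only slightly here. Reserve it for families with up to about 0.05 transfers per leaf, and root yours by minimal ancestor deviation. Keep those roots even if they reconcile at slightly higher cost. Then divide each smaller root clade's leaf count by the larger's. Values near your species tree's 0.33 would indirectly support the new roots.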